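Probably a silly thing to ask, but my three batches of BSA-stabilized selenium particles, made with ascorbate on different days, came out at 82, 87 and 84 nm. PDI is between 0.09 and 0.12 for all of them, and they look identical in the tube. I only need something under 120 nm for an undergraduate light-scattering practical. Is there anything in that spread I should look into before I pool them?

No, go ahead and pool them. A range of 82 to 87 nm is very good agreement between days, and those PDIs indicate narrow distributions. Take one reading of the mixture as the class reference, expecting about 84 nm. Keep it dark at 4 °C without freezing, and recheck it at the students' dilution a day or two before the practical.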